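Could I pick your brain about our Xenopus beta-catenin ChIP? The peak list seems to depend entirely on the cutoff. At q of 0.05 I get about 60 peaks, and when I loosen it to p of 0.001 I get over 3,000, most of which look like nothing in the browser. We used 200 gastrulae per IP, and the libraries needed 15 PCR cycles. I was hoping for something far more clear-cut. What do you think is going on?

Most likely the enrichment is weak, and the 3,000 are mostly noise, since an uncorrected p of 0.001 admits thousands of chance peaks. Beta-catenin binds DNA through TCF, so formaldehyde captures it poorly, and 15 cycles suggests modest recovery.

Keep q at 0.05 and check those 60 for TCF motifs and targets such as sia1, nodal3.1 and axin2. Check duplication and usable reads too: high duplication means too little material, while a shallow input costs power because MACS2 scales the ChIP down to match. Only the latter is fixed by more sequencing.

Next time, crosslink with 2 mM DSG or EGS for 30 minutes before formaldehyde, use around 500 embryos, and confirm enrichment by qPCR before making two replicate libraries. If it stays weak, try another antibody or tagged TCF.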